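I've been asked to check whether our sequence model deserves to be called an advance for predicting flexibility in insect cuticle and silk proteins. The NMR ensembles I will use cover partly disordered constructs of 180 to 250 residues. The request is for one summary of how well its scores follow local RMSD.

A quick correlation would count as progress whatever predicted coil > strand > helix already delivers. Several established predictors don't significantly beat that order on whole, partly disordered chains of 50–150 residues. Mine are longer, so I must check.

I'll score PSIPRED's coil, strand and helix as 3, 2 and 1, then compare its per-protein Spearman correlations with ours by Wilcoxon signed-rank. Predicted disorder and terminal distance get controlled too, as neither safeguard is shown to be superior. Borrowing 0.7 as a rough upper median, I'll endorse our ranking only if it clearly leads.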